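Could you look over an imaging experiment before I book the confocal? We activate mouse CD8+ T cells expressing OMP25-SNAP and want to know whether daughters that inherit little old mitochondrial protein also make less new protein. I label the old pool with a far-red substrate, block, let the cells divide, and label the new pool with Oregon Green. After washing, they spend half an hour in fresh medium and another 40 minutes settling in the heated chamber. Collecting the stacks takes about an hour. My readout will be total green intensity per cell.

The most important change is to take your synthesis images straight after washing, with the cells kept cold. Your schedule gives them one to two hours of warmth, during which mitophagy carries labeled OMP25 into lysosomes. There the protein is degraded, and acid can quench the dye. Daughters with little old label lose green fastest, so they would look like poor producers even if they had made just as much. Imaging both kinds in the same field does not remove that bias.

1. Prepare tag-negative cells and tagged cells blocked just before the green label. Include a division tracker, and set up the microscope beforehand.
2. Label with 5 µM SNAP-Cell Oregon Green for 30 minutes at 37°C.
3. Wash promptly two or three times in cold buffer, spinning for five minutes at 4°C.
4. Gently spin one aliquot onto chilled, coated glass and image immediately with the heater off. This is time zero.
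5. Confirm that tagged cells clearly outshine both controls. If they do not, add washes or lower the dye. Should a warm rest prove unavoidable, use the shortest that works and check that both kinds of daughter retain similar fractions.
6. Directly after labeling, give other aliquots 20 nM bafilomycin A or vehicle and return them to 37°C. Chill and image fresh aliquots at 30, 60 and 120 minutes with unchanged settings. Include two hours with 1 µM CCCP as a positive control for loss.
7. Group cells by division and old label. Calculate S(t) as median cell intensity minus the time-matched tag-negative median, and retention as S(t)/S(0).

Compare synthesis using S(0), remembering that it still reflects earlier turnover. Dim cells that emerge later and become fewer with bafilomycin indicate clearance, although the drug may only slow it. The cold handling is a reasoned precaution that has not been optimized, so pilot this time course on your microscope.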